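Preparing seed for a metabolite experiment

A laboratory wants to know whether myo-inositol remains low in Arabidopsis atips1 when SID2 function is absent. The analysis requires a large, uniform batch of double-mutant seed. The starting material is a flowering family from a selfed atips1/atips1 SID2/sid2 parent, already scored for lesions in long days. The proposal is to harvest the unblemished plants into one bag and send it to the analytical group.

The metabolite result will be interpretable only if the seed parents lack both functional SID2 copies. Appearance cannot establish this. Although ordinarily recessive, sid2 can suppress atips1 lesions when heterozygous. Three quarters of the family are then unblemished, and only a third of those are double homozygotes.

With equal seed set, the proposed bag would contain one half double homozygotes, one third heterozygotes and one sixth plants with two functional copies. Half the supposedly SID2-deficient material would still make the enzyme.

Prepare the stock as follows.

1. Tag and genotype the unblemished plants. Among n of them, the chance of at least one double homozygote is 1 − (2/3)^n, or about 98% for ten.
2. Genotype several lesioned siblings, which should be SID2/SID2.
3. Harvest confirmed double homozygotes separately.
4. Induce a sample of their offspring beside age-matched atips1 controls, and confirm that only the controls develop lesions.

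Dominant suppression is documented for just one allele combination. The first two steps reveal whether it holds in the material at hand.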